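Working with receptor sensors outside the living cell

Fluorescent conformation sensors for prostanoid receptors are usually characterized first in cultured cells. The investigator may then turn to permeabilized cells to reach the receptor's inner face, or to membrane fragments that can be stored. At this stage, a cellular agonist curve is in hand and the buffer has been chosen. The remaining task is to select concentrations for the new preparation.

The available EC50 was measured with the plasma membrane intact. For prostanoid receptors this matters, because disruption often reduces affinity itself. Neither matched buffer nor the absence of amplification ensures that the value will transfer, and a series centred on it may stop well below saturation.

Allow for an EC50 about 10 to 30 times higher in membranes, or five to ten times higher in permeabilized cells. Where solubility permits, cover 0.3 to 1,000 times the cellular EC50 with eight half-log concentrations. Measure intact cells concurrently, examine the raw signals, and establish each plateau before normalizing. Faster agonist washout or weaker antagonist affinity in a Schild analysis supports a true change in binding.

These factors come from one laboratory's HEK293-derived cells, opened with saponin or by freezing and thawing, and reports from elsewhere are mixed. They are extrapolations for homogenates, native tissue and untested prostanoid receptors, and should not be applied to GPCRs generally. Always determine the actual shift and state the preparation beside each value.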